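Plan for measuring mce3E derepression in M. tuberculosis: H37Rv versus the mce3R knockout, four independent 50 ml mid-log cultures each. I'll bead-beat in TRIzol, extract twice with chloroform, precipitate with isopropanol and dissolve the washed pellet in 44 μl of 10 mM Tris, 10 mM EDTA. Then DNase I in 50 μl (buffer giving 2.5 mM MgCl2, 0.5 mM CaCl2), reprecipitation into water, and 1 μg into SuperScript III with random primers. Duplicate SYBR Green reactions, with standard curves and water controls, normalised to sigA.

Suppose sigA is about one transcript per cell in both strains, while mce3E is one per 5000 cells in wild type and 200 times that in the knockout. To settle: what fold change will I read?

Your true ratio is 200, so consider how you could read much less with clean water controls, good standard curves and steady sigA. Genomic DNA would do it, because it supplies the same amplicons and none of those checks reveals it. Bead-beating shears the chromosome, and some normally enters the TRIzol aqueous phase, so you depend on the DNase working.

Here it will barely work. Your 44 μl of 10 mM EDTA becomes 8.8 mM in the 50 μl digest, against only 3 mM magnesium and calcium combined. The EDTA will chelate essentially all the metal that DNase I needs. Reprecipitation then recovers the DNA with the RNA and removes the EDTA, so reverse transcription and PCR will behave normally.

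How much DNA would matter? Wild type has 0.0002 mce3E transcripts per cell and the knockout has 0.04, while every cell has at least one copy of the gene. If g is the DNA carried over per cell, in transcript equivalents, you will read about (0.04 + g)/(0.0002 + g). Just 0.02% carryover halves the result. At 0.1% you get about 34-fold, at 1% about 5-fold, and at 10% about 1.4-fold. Carryover of around a percent or more is plausible without digestion, and incomplete reverse transcription makes its contribution larger. Meanwhile sigA, at one transcript per cell, hardly shifts.

You will most likely read only a few-fold increase, roughly 2- to 10-fold, with the exact value set by DNA carryover. Dissolve the pellet in water or Tris with no more than 0.1 mM EDTA before DNase treatment, and consider digesting twice. Run no-RT controls with the mce3E primers on every preparation, aiming for at least five cycles later than the matching RT reaction, especially in wild type. A comfortable no-RT gap for sigA alone would not be enough.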